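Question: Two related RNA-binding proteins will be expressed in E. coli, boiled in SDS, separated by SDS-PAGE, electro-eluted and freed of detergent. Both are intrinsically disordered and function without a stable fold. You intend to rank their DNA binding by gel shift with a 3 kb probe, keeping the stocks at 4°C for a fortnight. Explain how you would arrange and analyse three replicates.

Model answer: The obvious fear is that boiling destroys the fold, but these proteins need none. More relevant is that each stock may contain material from its source, in unequal amounts. Anything that accompanies a sample and hinders the reaction lowers every replicate, and adding more sample adds more of it. In rapid nanopore library preparation, extra DNA extract can reportedly give a poorer library because a particular elution buffer comes with it.

Here the accompanying material is bacterial RNA, which can survive this whole purification and mask DNA binding, probably by occupying the binding surface. The ranking could therefore reflect RNA load. The RNA may also decay in the refrigerator, making late replicates look stronger.

Each replicate should therefore compare RNase-treated and mock-treated portions of both proteins, all of the same age. Start with 0.5 units of RNase A and 20 of T1 per 500 ng for 30 minutes at 37°C, then titrate 0.1–0.8 µg protein against 10–15 ng DNA. Include RNase with DNA at each carried-over dose, and every portion without probe. Should digestion leave RNA or precipitate protein, try anion exchange or on-column urea washes with refolding. Rank by loss of free probe, using only preparations confirmed to be soluble and RNA-free.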